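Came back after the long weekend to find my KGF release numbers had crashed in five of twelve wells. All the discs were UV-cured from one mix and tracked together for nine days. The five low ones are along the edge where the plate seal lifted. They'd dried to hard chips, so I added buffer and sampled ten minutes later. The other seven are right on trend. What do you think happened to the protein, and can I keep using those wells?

Most likely the KGF unfolded and aggregated as the discs dried and the salts concentrated, leaving much of it trapped in the gel or stuck to the plastic. It is a fairly unstable protein even in solution at 37 °C. However, ten minutes is far too short for a chip to reswell and release protein, so those readings would be low even if it had survived.

I'd drop those five wells from the curve after their last good sample, since drying can also permanently change the gel. Keep their first nine days, finish with the other seven and report the seal failure.

To see what is recoverable:

1. Reswell the discs in the usual buffer volume for 24 to 48 hours, then check their size and look for cracks.
2. Assay that buffer, then collect one normal interval alongside the good wells. A rebound suggests delayed release, while persistently low values point to damaged or trapped protein. An ELISA signal alone won't prove activity.

Check the volumes in the seven good wells too, because partial evaporation inflates concentrations. Next time, fill the outer wells with buffer and keep the plate in a humidified box, or use screw-cap low-bind tubes.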